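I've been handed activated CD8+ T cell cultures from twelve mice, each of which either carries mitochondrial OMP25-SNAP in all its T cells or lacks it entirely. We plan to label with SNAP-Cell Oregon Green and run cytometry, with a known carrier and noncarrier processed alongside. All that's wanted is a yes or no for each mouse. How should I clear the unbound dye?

Autofluorescence in activated cells is the first worry, but the known noncarrier will show me where that lies.

I also notice that I'll be reading a pool that can drain before I measure it, and faster drainage can pass for smaller input. Bacteria that escape macrophages into antibiotic-containing medium look like poor survivors for that reason. In these T cells, autophagy dims a subset over 30 minutes to two hours at 37°C, so a synthesis comparison would need an immediate reading and a separate bafilomycin A chase.

To mislead me, though, that loss would have to change a call. A carrier's culture still contains labeled cells when a subset fades, and a noncarrier's has none, so it can't.

I'll label with 5 µM dye for 30 minutes, wash, and give the standard 30-minute rest at 37°C. After a final wash, I'll score as a carrier any mouse with a population clearly above the negative control.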